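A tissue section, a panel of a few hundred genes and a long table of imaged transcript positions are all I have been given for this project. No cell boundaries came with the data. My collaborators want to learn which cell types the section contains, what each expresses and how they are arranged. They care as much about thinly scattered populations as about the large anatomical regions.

Most people would first draw a grid with squares one cell wide, hoping for pure profiles. I plan to use independent component analysis (ICA), which unmixes overlapping sources and does not need purity. It needs enough transcripts per bin for a cell type's genes to fluctuate together. Cell-sized bins contain sparse fragments, which is probably why their components often describe just one gene. At about 40 µm, even scattered types can still come out as multigene signatures, so that is my starting guess.

1. I will bin at 10, 20, 30, 40, 60 and 90 µm and exclude bins holding fewer than five transcripts.
2. I will normalize with sctransform, keep every gene and run FastICA with about 100 components. Extras can be merged, whereas too few leave signals combined.
3. I will set each component's sign so its most extreme weight is positive, keeping those whose kurtosis exceeds 3.
4. Within each component, I will calculate z = (loading − mean loading) / standard deviation of loadings, and call genes with |z| ≥ 3 contributors.
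5. I will graph against width the fraction of components with one contributor and the fraction with three or fewer.
6. I will take a width safely above where those curves climb sharply, yet fine enough for the structures we need, since larger bins give coarser clusters.
7. I will annotate components from their genes and maps, confirming that expected scattered types have several coherent markers. I will merge duplicates and remove artifacts, uninterpretable signals and anything confined to a few bins.
8. I will cluster on what remains. Clusters may be neighborhoods, so I will read cell types from component weights.

The contributor counts should drive the choice. Maximizing kurtosis or marker purity would pull me toward tiny, nearly empty bins. The lower limit probably depends on panel size, detection efficiency and cell density, so each new tissue or panel gets its own sweep. Questions about individual cells will still need segmentation.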